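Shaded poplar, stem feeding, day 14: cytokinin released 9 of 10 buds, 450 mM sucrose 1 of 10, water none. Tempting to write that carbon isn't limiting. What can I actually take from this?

You can say that cytokinin was sufficient to release buds in shade without added sugar, whereas stem-fed sucrose had no detectable effect. That suggests the buds could get enough carbon to start growing. "Carbon isn't limiting" goes further, because cytokinin can help buds draw in sugar, and sustained growth needs more than release does. One in ten also has a 95% interval reaching about 45%.

The main uncertainty is whether the sucrose arrived. At 450 mM it has an osmotic potential of roughly −1.2 MPa, and uptake is often slower than with water. If you used cotton wicks, check them for crystals, which can form from about 300 mM even on covered wicks and cut delivery. Feeds can also clog over two weeks, and sugar that enters may simply be stored in the stem.

Compare uptake volumes first, if you have them, and measure the released shoots. Continued elongation suggests adequate carbon, while stalling would fit a later shortage.

Next time, I'd cross cytokinin with 450 mM sucrose, renewed every day or two, and include an equimolar mannitol control and unshaded plants. Feed the sucrose and mannitol through a cut petiole immersed directly in solution and recut after a week, piloting uptake in poplar first. A ¹³C-sucrose pulse, with buds harvested after 24 to 48 hours, would check delivery. Longer shoots with both than with cytokinin alone would indicate that carbon limits growth after release.

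For now, I'd write: "Cytokinin released buds under shade (9/10), whereas stem-fed sucrose (1/10) was indistinguishable from water (0/10), although sucrose delivery to the buds was not verified."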